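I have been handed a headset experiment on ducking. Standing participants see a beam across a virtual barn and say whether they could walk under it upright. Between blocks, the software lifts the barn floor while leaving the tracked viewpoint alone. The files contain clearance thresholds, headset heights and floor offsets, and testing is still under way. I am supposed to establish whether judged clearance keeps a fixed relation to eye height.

My first thought is headset height minus offset, but that only locates the camera. People may feel their eye level is elsewhere, and it may creep upward with the floor. I could mistake the resulting ratio change for failed scaling. A standard correction will not help, since the initial error can have either sign.

I need a final block with the same stance, the same barns and a fixed beam. Each person will move a thin horizontal marker to apparent eye level six times per floor, starting high on three and low on three. I will randomize scenes and include an empty field to reveal general bias.

If I put the marker at the beam's distance, its mean height above the current floor gives subjective eye height directly. I will also log its offset from true eye level.

Then I will divide each threshold by both eye heights and report both sets of within-person changes with confidence intervals. The evidence is slim and may not carry over to headsets, so I must check which ratio, if either, holds steady.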